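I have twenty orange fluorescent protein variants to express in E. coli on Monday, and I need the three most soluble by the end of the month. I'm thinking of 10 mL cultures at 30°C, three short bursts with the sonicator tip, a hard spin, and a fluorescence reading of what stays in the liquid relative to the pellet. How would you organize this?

Make your first pass with B-PER detergent and skip the sonicator. Your variants could be bright yet mainly insoluble, and bench experience is that sonication can make them appear dissolved. Results vary by lab, so before cutting any, halve a few cultures, including a soluble control, and lyse with and without sonication. Spin identically and compare supernatant fluorescence as a fraction of supernatant plus pellet. Where sonication adds signal, use size-exclusion chromatography to see whether it is aggregate or normal-sized protein. Treat the detergent ranking as preliminary, and confirm your top three on that column.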